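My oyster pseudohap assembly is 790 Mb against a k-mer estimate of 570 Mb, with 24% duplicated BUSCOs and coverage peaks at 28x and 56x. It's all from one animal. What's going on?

You almost certainly have both haplotypes assembled separately across part of the genome, which is common in highly heterozygous oysters. Even from one animal, a pseudohap export can keep both alleles where they are too divergent for the assembler to pair. The 56x peak is where both alleles map to one sequence, and 28x is where they split between copies.

1. Confirm that duplicated BUSCOs sit mostly near 28x, since true paralogues should each be near 56x.
2. Run purge_dups, checking that the haploid/diploid cutoff falls in the trough, around 42x. With only short reads, Redundans is an alternative.
3. Aim for roughly 570 to 620 Mb and duplication below about 5%, with completeness barely changed. If completeness drops, purge less aggressively. Duplication may stay higher, so recheck depth and keep duplicates near 56x.

Some 28x sequence should remain because oysters have substantial hemizygous regions, so don't filter on depth alone. Keep the removed haplotigs, and purge before further scaffolding or annotation.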